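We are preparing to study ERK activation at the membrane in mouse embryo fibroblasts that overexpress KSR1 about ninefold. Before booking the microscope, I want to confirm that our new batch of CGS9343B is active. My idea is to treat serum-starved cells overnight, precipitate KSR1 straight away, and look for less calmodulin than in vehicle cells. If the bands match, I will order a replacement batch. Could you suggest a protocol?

Resting calmodulin binding to KSR1 in these cells is unchanged by active CGS9343B, so your test would reject a good batch. The effect appears only on stimulation. EGF normally clears nearly all calmodulin from the precipitate in a minute or so, and the drug prevents this. A working batch leaves more complex than vehicle after EGF.

1. Supplement both lysis buffer and washes with 1 mM calcium. With 1 mM EGTA you would lose binding in every sample, whatever the batch quality.
2. Make sure you can see the normal loss. Withdraw serum for 16 hours and collect cells after 0, 1, 5 and 10 minutes in 100 ng/ml EGF. Pull down KSR1, using IgG as the negative control.
3. Expose fresh cultures to 40 μM drug or vehicle for all 16 hours of starvation. Lyse half of each group at rest and half after 10 minutes of EGF. Carry the full set through together on at least three independent occasions. The difference survives hours of immunoprecipitation, so you need not shorten that incubation.
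4. Check that the overnight exposure leaves cell survival, protein abundance and resting MEK and ERK binding as they are in vehicle.
5. Express calmodulin per unit of precipitated KSR1, relative to a resting vehicle value of 1. Take stimulated minus resting separately for each treatment. A value around −1 means the complex is gone, while a value around 0 means it is fully preserved.

Your later imaging will need further support if you want to ascribe its results to calmodulin. Save inputs and blot them for phosphorylated receptor first, as a decline suggests an upstream block. If that signal holds, a structurally unrelated antagonist is the next thing worth trying.

For now, accept the batch if resting binding is equal and EGF removes the complex only in vehicle cells.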